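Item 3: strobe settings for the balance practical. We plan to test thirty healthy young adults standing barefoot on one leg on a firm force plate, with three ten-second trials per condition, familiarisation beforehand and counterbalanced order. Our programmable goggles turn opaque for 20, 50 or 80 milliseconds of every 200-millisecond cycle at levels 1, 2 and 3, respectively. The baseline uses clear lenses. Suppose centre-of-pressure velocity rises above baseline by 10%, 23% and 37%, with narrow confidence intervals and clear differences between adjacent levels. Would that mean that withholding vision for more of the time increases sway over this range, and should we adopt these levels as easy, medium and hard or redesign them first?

Our three settings remove vision for 10%, 25% and 40% of the time, all at five cycles per second. That matters because a strobe scale that changed frequency along with occlusion would leave us unsure which was responsible. Here the rate stays fixed. Longer individual blackouts necessarily accompany the larger opaque fraction, so we cannot separate those two descriptions, but both amount to withholding vision for longer within the same cycle.

The strongest objection is that we might be measuring distraction by flicker, or some optical difference between the clear baseline and the operating goggles. Either could contribute to the first 10%. However, all three levels share the same lenses and the same number of transitions, so a fixed cost of strobing would not explain the further rises to 23% and 37%. Average light reaching the eye also falls, but that is part of occlusion, and a 40% reduction in an ordinarily lit room is visually modest.

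Could the measurement itself create the ordering? Ten seconds is short for characterising slow postural drift, but velocity mainly reflects faster corrections, and we have three trials for each of thirty people. Plate noise should not track the goggle setting. Familiarisation and counterbalancing deal with learning and fatigue, while healthy young adults should rarely need to put a foot down in so short a trial on a firm surface.

As for the labels, we only need three distinguishable, ordered demands for a practical. Steps of 13 and 14 percentage points with narrow intervals provide that, even if some individuals swap neighbouring levels and nobody finds the hardest extreme.

Yes, we could confidently conclude that withholding vision for more of each cycle increases sway, measured as centre-of-pressure velocity, over this range at 5 Hz. We should adopt the three levels as easy, medium and hard without redesign.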